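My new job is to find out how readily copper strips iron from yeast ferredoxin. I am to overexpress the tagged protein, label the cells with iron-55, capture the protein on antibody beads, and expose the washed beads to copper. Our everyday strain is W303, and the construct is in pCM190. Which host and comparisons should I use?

Overexpression in a robust host gives me pause, since a system with reserves can hide a component's importance. Extra ferredoxin improves growth in copper in Hap1-defective BY4741 but not in W303, probably for that reason. But this concealment requires a readout that depends on what the cell needs. My copper goes onto isolated protein, and I count the iron directly. The yeast only supplies material, so its spare capacity cannot mask the loss.

I'll use W303 as usual. I'll split each preparation between ascorbate buffer with and without copper (ascorbate keeps the metal in its cluster-damaging cuprous form), wash, count the retained label and correct for protein recovery, repeating with three independent cultures.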